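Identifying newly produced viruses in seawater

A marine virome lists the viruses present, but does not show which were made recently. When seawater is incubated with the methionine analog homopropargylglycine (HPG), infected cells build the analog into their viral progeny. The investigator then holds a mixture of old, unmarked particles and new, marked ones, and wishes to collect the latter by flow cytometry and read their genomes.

Success depends chiefly on making such small objects detectable. A copper click reaction of 15–30 minutes serves for cells, and keeping it brief seems a sensible way to spare DNA. Virions, however, lie so near the instrument's noise that brief labeling may leave them unresolved. Begin instead with a long, oxygen-free reaction in very dilute dye. It can give brighter particles on a darker background while leaving DNA fit to sequence.

1. Incubate the water with 10 µM HPG, keeping a parallel control without it. Five days is a reasonable start for coastal samples.
2. Concentrate on 100 kDa filters and rinse three times with 0.02 µm-filtered PBS.
3. Purge all buffers and reagents with argon. This maintains catalytic Cu(I) and should restrain DNA damage.
4. Add fresh cocktail to reach about 250 µL, with final concentrations of 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and **0.1 µM AF647-picolyl-azide**.
5. Close the tube with minimal headspace and leave it in the dark at room temperature for **six hours**.
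6. Remove the reagents on 100 kDa filters, stain with SYBR Gold, store at 4 °C and sort within 12 hours.
7. Plot AF647 against side scatter. Place the threshold using the control, reacted for the same period, which also exposes overlapping chlorophyll fluorescence.
8. Verify both stains on sorted particles by microscopy. Lyse the remainder by liquid nitrogen freezing and alkaline treatment, and perform multiple displacement amplification.

The timing is a default resting on limited evidence, and the reason background falls is unknown. With unfamiliar water, react labeled and control portions for both 30 minutes and six hours. Judge separation at fixed settings, and contig recovery at equal particle counts and sequencing depth. Adopt the shorter time only if it resolves the population adequately. Genome integrity and infectivity need separate tests, and RNA viruses and genomes below 10 kb remain hard to recover.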